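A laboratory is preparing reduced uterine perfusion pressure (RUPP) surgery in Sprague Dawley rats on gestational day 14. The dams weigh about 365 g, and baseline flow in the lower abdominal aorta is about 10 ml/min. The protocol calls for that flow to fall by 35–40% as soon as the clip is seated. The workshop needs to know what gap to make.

Flow through a clip depends nonlinearly on its gap, so size must follow from measured flow. The surviving fraction is after/before, giving reduction = 100 × (1 − after/before). Your target therefore requires 6.0–6.5 ml/min. The customary 0.20–0.23 mm gap, despite its "40%" reputation, nearly occludes the aorta: 0.23 mm removes roughly 85%, which would leave 1.5 ml/min. Start near 0.43 mm instead. Because evidence for these sizes is limited, check pilot dams with a distal transit-time probe, recording ten minutes before clipping and five afterward. Widen slightly for excessive reductions, and narrow for insufficient ones.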